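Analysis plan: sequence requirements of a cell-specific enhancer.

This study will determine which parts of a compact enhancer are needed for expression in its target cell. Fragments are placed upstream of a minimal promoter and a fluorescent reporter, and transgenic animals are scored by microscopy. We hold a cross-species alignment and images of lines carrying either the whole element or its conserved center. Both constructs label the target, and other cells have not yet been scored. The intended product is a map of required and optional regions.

Each reporter pattern arises from the combined action of activating sites, repressing sites, their spacing and their junctions with the vector. Deleting a flank alters that arrangement differently from replacing it. A center that is active alone can therefore be silent between substituted flanks, and we will not classify a region as optional from trimming alone.

**Reference.** We will use the shortest fragment that retains specificity, including sequence beyond the conserved block to capture edges the alignment may miss.

**Scoring.** For every truncation, we will record brightness and the fraction of animals expressing, separately for the target and each other cell group. Weaker or broader fragments will also be tested in reverse and will not be treated as equivalent to the reference.

**Primary comparison.** The upstream flank, downstream flank and both together will each be deleted and, separately, substituted at unchanged length. A flank will be called optional in this reporter only if strength and specificity survive both treatments.

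**Internal structure.** We will split the center and mutate it in blocks to detect opposing activities. Increased or broadened expression will suggest lost repression.

**Context.** Informative mutations will be repeated in the reference. Every claim of necessity or sufficiency will name the construct that supports it.

**Discordant outcomes.** Disagreement between deletion and substitution will prompt a second replacement sequence and intermediate native truncations, with no assumption that activity declines steadily with length. Silencing by separate, nonoverlapping substitutions will count against an accidentally introduced repressor site. A silent call will require several independent lines with a transformation marker, scored alongside the reference.

**Limits.** Existing evidence is too sparse to predict how often the two tests disagree. The risk is probably lower if the center matches the whole element in both strength and specificity. Disagreement would establish neither a mechanism nor the behavior of the endogenous locus.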